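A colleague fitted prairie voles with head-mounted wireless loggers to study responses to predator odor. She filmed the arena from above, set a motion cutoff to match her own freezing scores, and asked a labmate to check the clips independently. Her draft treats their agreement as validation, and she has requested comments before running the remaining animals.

Agreement cannot validate these scores if the voles lean their loggers on the floor or wall, because resting and freezing then look alike to both observers. That concern rests on limited, qualitative evidence from mice, so check it before continuing. Film habituated, odor-naive voles from the side for a complete session, with and without loggers. If wearing one causes propping or extra stillness beyond daily variation, lighten it and retest. Should ambiguous postures remain frequent, report freezing only from a separate group given the same odor protocol without loggers.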